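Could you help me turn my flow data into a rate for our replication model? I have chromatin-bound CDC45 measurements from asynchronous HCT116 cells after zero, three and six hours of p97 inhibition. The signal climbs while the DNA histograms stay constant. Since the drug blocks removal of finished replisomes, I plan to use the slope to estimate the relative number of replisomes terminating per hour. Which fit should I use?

Hold off on fitting, because that slope gives the normal termination rate only if replication continues at its usual speed. Prolonged p97 inhibition seems to brake every phase at once, which would also give you constant histograms. Your signal may include forks that never terminated.

Measure movement in sister dishes. Give 10 µM EdU for 20–30 minutes, collect a starting sample, wash, and only then add drug or vehicle. Collect at three hours, six hours, and once controls complete S phase. Stain for EdU, DNA and phospho-histone H3.

For labelled cells that have not divided, compute (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Controls should climb from roughly 0.5 towards 1. Also compare arrival at 4N, return to G1 and mitotic fractions, and assess synthesis with a final pulse in separate dishes.

If treated cells fall behind, no choice of curve will recover the unperturbed rate from these data. Consider LRR1 depletion for studying retention instead, verifying normal progression and synthesis before modelling it.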